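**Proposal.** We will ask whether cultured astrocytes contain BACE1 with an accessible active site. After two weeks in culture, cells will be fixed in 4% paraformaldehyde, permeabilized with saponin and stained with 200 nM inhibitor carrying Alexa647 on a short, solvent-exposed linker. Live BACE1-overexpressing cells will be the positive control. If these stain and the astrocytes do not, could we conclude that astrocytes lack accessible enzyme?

**Review.** This inference rests on a single labelled version of a small molecule. When an appendage makes up much of the whole, it can disrupt the contacts on which function depends, and the resulting failure is easily mistaken for biology. Geneticists face this when a truncated gene leaves a short, apparently active peptide. Tagging the peptide can inactivate it, making the mutation look like a complete loss.

Here the dye may similarly handicap the inhibitor. A weak probe could still light up abundant, unfixed enzyme in the control while missing endogenous enzyme in fixed astrocytes. We would then report an absence that the experiment cannot establish.

That pattern is known for one BACE1 inhibitor. Its Alexa647 conjugate stains live overexpressing cells but fails after paraformaldehyde, for reasons that remain unproven. Its Alexa488 and Alexa568 conjugates are over 100 times more potent and work after fixation. Please choose the dye on binding, even at some cost in autofluorescence. Start with Alexa488 and compare its potency with the parent's. Add overexpressing cells fixed exactly like the astrocytes, plus fixed neurons as an endogenous control. Interpret blank astrocytes only if both controls stain and preincubation with 2 µM unlabelled inhibitor prevents that staining.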